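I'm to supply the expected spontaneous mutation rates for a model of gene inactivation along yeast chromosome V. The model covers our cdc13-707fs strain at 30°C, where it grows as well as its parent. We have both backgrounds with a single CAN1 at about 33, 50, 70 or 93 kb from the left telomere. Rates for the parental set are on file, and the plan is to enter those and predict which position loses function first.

I should measure the mutant beside its parent at all four positions before entering anything. Its healthy growth hides long stretches of single-stranded DNA, exposed by poor telomere capping, where polymerase ζ adds mutations. Parental values would be roughly sevenfold too low at the outermost site, fourfold at 50 kb and twofold at 70 kb, and right only at the innermost. That could change the very ranking I'm asked for.

I'll give freshly thawed strains five days on YPD at 23°C, then grow single colonies for three days at 30°C. Dilutions of at least twelve colonies per strain go onto YPD and canavanine plates at 23°C. The 33 kb strains need their only ADE2 beside CAN1, so that on low adenine I can discard red arm losses and count white mutants.

For each colony I'll solve μ = f/ln(Nμ), with f the mutant frequency and N the cell count, then compare medians and 95% confidence intervals. The model gets the mutant's own measured rate at each position.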